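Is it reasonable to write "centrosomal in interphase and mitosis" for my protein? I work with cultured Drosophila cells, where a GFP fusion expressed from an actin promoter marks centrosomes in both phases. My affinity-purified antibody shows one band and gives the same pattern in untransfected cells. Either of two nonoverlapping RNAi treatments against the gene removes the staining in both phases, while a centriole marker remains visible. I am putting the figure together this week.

Yes, that wording is supported, and your RNAi result is the reason.

The time to worry is when the entire case consists of an overexpressed fusion and an antibody checked only by blotting. High expression can prolong a protein's stay, and an antibody can pick up a permanent neighbor of about the same size. The two then match for unrelated reasons, and you would need to film an endogenously tagged line to settle the timing.

Your staining, however, disappears when the target is depleted, including in interphase. Signal from an unrelated permanent protein should have persisted. Two separate RNAi reagents make an off-target effect unlikely, and the remaining marker shows that there was still a structure to stain. Your untransfected cells therefore provide good evidence about the native protein.

Go ahead with the figure. Show control and depleted cells from both phases with identical exposure and display settings. Plot background-subtracted centrosomal intensity, give the cell numbers, and include the GFP images as supporting material.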